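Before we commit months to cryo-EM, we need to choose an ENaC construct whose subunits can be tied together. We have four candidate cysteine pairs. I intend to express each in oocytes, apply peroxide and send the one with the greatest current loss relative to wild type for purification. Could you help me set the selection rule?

Picking the largest loss beyond wild type could send you an unlinked channel. In oocytes, ENaC with only one engineered cysteine can lose extra current to peroxide, and DTT does not restore it.

For every candidate, run both single mutants, the double and wild type through peroxide and then DTT. Wherever either single shows that excess, retest all four in fresh oocytes, starting with 1 µM copper sulfate for 40 seconds, a wash and 10 mM DTT for 1 minute. Purify a pair whose inhibition needs both cysteines, holds through washing and reverses with DTT.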